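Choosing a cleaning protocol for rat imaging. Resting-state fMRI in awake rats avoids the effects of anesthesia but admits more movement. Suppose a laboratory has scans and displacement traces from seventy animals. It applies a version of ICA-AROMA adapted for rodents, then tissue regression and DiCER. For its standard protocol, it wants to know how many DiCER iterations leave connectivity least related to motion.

DiCER here receives the output of a step that begins at random. A new ICA start leaves different residuals, and DiCER enlarges the discrepancy. The effect survives pooling across a cohort, so the iteration count that wins once may lose next time.

Generate about ten decompositions per animal with distinct recorded seeds, and confirm that they differ. With everything else fixed, take each through newly estimated tissue regression, one to five DiCER iterations, filtering and connectivity. For every repetition and iteration count, correlate each connection with mean framewise displacement across animals. Summarize these correlations by their signed mean and median absolute value, then tabulate each summary's mean, minimum and maximum over repetitions.

Where one setting falls within another's range, do not declare a winner from a single run. Also inspect preserved network structure and the rank correlation between the motion correlations and inter-regional distance, because extra iterations can improve one benchmark while harming others.

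The size of this variability is not established in rats. The laboratory's own table supplies the estimate.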